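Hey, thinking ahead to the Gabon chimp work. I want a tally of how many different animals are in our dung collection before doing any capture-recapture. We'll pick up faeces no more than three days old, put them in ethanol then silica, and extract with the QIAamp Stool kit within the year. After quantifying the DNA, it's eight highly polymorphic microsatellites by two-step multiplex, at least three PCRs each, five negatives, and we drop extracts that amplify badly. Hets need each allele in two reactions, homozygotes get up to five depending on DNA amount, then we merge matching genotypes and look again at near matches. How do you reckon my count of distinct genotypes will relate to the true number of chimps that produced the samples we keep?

If I imagine this tally coming out wrong despite clean negatives, my first suspect is one chimp being split into several genotypes. Blanks cannot see allele dropout, and faecal DNA is prone to it. But even at a rough dropout rate of 20 percent per reaction, losing the same allele five times has a probability well below one in a thousand. Better extracts need fewer repeats, false alleles must appear twice, and poor extracts are discarded. A surviving error would usually leave two genotypes differing at just one locus, exactly what the near-match review catches. I would expect very few invented animals.

Next I wonder about merging two relatives, which would also replicate perfectly. With eight highly polymorphic loci, the chance that full siblings match is roughly one in a thousand or less, and most pairs will be much less closely related. That becomes a real concern only if genotypes with many missing loci are accepted, so I would require enough shared loci to keep siblings distinguishable.

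Working back further, I reach the identification of the dung. Gorillas overlap with chimps in much of Gabon, and their DNA can amplify with the same primers. Each misidentified gorilla would add one valid genotype. Collectors can usually distinguish the dung, so I would expect occasional cases at most, and these should stand out by their allele combinations. I would check doubtful samples against gorilla genotypes or by mitochondrial sequence.

I expect your count of distinct genotypes to equal, or come within a few percent of, the true number of chimps behind the retained samples, with no substantial inflation from genotyping error. Discarding poor extracts may lose some animals from the wider collection, but it does not bias the count for the samples you keep. I would go ahead with this plan.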